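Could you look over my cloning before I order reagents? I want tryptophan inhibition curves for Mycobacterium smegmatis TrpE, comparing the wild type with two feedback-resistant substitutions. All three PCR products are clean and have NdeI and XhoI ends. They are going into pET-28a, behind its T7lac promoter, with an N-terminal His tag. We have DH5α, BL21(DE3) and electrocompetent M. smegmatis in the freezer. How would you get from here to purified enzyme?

Clone all three in DH5α in the normal way. Feedback-resistant trpE can be unrecoverable in E. coli when a constitutive promoter such as hsp60 keeps it switched on, probably because the enzyme upsets chorismate metabolism. Your genes sit behind T7lac, and DH5α has no T7 RNA polymerase, so they will be essentially silent during construction. You can leave the mycobacterial cells in the freezer.

1. Cut the vector and inserts with NdeI and XhoI, purify them, and ligate, including a vector-only control.
2. Transform DH5α and select on LB with 50 µg/mL kanamycin.
3. Miniprep a few colonies per construct, check them by digestion, and sequence each complete reading frame and tag junction.
4. Move confirmed plasmids into BL21(DE3), grow to mid-log phase without inducer, and then add IPTG.
5. Check solubility, purify on nickel resin, and measure activity across your tryptophan series.

If a transformation gives nothing, begin with the everyday causes by testing the cells with intact plasmid and checking the digests and ligase.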